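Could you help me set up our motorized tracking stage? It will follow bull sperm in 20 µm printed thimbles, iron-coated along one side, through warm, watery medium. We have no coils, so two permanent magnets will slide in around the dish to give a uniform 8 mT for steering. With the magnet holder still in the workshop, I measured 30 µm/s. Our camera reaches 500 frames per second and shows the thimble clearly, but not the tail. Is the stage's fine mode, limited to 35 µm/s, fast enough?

Probably not. Plan for about 1.6 × 30 = 48 µm/s, with headroom for faster individuals. Your measurement would carry over if the tail were a fixed motor, but it responds to how the head is held. A static field of this strength, from magnets or coils, can lengthen the advance per beat without quickening the beat. The likely reason is a waveform change when yaw is restrained, although that is inferred and the factor is only provisional.

Once the holder arrives, do the following.

1. Take three-second clips at full frame rate with the magnets in place and with them well away. Smooth the positions over 0.1 seconds to get speed, v.
2. Subtract a moving average from the thimble's orientation angle. The spectral peak of the remainder gives beat frequency, f, so you need not see the tail.
3. Look for a steady f and a larger v/f with the magnets present.
4. Remove and replace the holder while watching one cell. Its speed should fall and recover. Watch empty thimbles too, because misaligned magnets can pull them.

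Choose the stage mode from the fastest guided tracks.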